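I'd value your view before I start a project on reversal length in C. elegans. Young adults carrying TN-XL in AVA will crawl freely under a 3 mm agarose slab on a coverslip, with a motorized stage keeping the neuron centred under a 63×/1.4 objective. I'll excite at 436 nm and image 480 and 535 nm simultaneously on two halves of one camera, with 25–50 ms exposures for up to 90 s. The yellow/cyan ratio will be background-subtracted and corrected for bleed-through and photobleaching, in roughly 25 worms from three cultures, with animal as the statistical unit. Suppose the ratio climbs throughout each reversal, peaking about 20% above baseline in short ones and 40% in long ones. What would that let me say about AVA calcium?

I'd first ask whether movement could produce this signal, since the slab presses on a crawling worm and a 1.4 aperture is unforgiving about focus. Recording both colours simultaneously cancels most brightness changes, though misregistration, chromatic focus differences and gut autofluorescence can leave a residue. I'd expect that to fluctuate with head bends and tracking errors. A sustained 20–40% rise across animals is much harder to produce that way, particularly if yellow rises while cyan falls, which I'd check in the raw channels.

Then there is the 436 nm light, which the worm can sense through LITE-1 and may back away from. At imaging intensities it could well change how often or how far the animals reverse. That limits whether I'd call these reversals spontaneous, but AVA calcium during a light-evoked reversal is still AVA calcium. If spontaneity matters, I'd compare reversal statistics with the excitation off or use lite-1 animals.

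I also wonder whether the indicator could turn a fixed calcium step into a slow climb, so that long reversals merely give it more time to respond. That would require a response time comparable to the reversal. TN-XL responds within a fraction of a second, so it could blunt the briefest events but would hardly create a ramp lasting several seconds. Its fairly low affinity also makes saturation unlikely.

I'd therefore be comfortable saying that calcium in the imaged part of AVA rises during reversals and reaches higher levels in longer ones. I wouldn't translate 40% versus 20% into twice the calcium without calibration. Nor would I say that calcium sets reversal length, since the same ramp running for longer would give a higher peak. Comparing early slopes would show whether it predicts length, and manipulating AVA would test whether it controls it.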